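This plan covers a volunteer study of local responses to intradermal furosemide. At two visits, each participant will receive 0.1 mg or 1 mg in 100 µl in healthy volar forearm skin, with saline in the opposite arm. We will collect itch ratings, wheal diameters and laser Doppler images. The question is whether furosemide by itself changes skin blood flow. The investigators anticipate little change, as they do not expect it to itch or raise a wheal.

Flare arises when an injection weakly activates nociceptors or acts directly on vessels, and neither process requires itch or wheal. We therefore expect responses in both arms. Saline should give about 3 cm², with 0.1 mg adding around 1.5 cm² and 1 mg adding 3–4 cm², roughly a doubling.

Each site will be scanned over 25 cm² before injection and every minute for ten minutes afterwards. Its threshold will be its baseline pixel mean plus two standard deviations. Flare area will be the count of contiguous pixels above threshold around the injection, multiplied by pixel area.

The primary outcome is furosemide minus saline within each participant over time, and we will test whether it rises with dose. Itch and wheal will be reported separately. Any later challenge must be interpreted against this background.

The expected sizes rest on little evidence, and reports elsewhere are mixed. The study team should verify them in a pilot and set enrolment from the variability of the paired differences. An excess will not establish NKCC1 transporter blockade as the cause, because saline does not control for the formulation's alkalinity.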